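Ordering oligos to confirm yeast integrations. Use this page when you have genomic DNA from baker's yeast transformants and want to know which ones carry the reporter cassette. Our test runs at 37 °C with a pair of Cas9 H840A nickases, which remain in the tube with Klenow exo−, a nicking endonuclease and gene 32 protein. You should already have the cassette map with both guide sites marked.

1. Extend each primer's 3′ end inward past the protospacer until **that overhang by itself has a nearest-neighbor Tm over 50 °C**, roughly 15–25 bases. The far Cas9 apparently blocks Klenow, so initial copies offer the returning primer nothing else to grip, and gene 32 protein loosens that grip.
2. Keep the nicking-site tail and 16 flap-binding bases out of the calculation. Including them can pass primers that copy only linearly, and the flap segment's Tm matters little.
3. Compare several overhang lengths whenever enzymes or temperature change, because the threshold is empirical.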